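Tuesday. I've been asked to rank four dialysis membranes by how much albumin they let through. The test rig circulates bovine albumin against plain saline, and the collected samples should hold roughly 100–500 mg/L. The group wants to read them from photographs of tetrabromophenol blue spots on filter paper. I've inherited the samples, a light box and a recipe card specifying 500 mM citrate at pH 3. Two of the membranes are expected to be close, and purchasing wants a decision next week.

I should remake the spots at pH 4 before ranking anything. Separating similar membranes needs a steep calibration, and pH 3, though it keeps blanks yellow, can cut the slope on paper two- to threefold. I'll dry 5 mM dye and 100 mM citrate separately, then run triplicate standards at pH 3, 4 and 5 in one sitting, reading red intensity at 15 minutes. The card's heavy buffering probably costs sensitivity too, and saline hardly needs it, so I'll also try 10 mM and recheck pH. Whichever gives the steepest straight line through 500 mg/L gets the membrane samples.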